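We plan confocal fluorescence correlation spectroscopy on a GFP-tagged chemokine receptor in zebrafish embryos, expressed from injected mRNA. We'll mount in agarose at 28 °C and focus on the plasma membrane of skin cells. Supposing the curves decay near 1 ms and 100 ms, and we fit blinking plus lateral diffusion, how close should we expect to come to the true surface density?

You would be crediting a thin structure with everything collected in its vicinity. When a measurement can't tell members from neighbours, membership comes out too high. Photosynthesis researchers meet this when loose pigment accompanies a purified complex, and its absorption is read as that of built-in pigment.

Your focus is about 2 µm deep and the membrane about 10 nm thick, and GFP also labels receptors inside the cell. With adrenergic receptors in cultured cells, protein on intracellular membranes diffuses through the focus in about 1 ms, even with no free fluorophore present. Calling that blinking inflates both the dark fraction and the surface count. I suspect your density will be too high as well, though embryos need their own test.

Fit slow 2D diffusion plus fast 3D diffusion, and multiply the sum by a photophysics term started at 5–10 µs. Then double the pinhole diameter on a few cells. If the fast time lengthens, it reflects diffusion, and that component should stay out of your surface estimate. If it barely changes while the slow time grows, you can treat it as blinking.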